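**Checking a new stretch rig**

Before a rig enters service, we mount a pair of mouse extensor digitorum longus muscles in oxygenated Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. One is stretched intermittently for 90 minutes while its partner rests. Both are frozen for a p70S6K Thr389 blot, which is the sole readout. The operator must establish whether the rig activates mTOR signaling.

1. Match the bath to the readout. This buffer can hide a stretch-induced increase in protein synthesis, so incorporation assays call for high-glucose DMEM. This check measures only phosphorylation, which responds well in supplemented buffer.
2. Keep the buffer and run the pairs as usual, since a change would solve nothing here.
3. Compare phospho-to-total p70S6K between partners, because the resting muscle supplies each animal's baseline.
4. Record a consistent increase as activation of mTOR signaling and pass the rig, because that answers the question asked.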